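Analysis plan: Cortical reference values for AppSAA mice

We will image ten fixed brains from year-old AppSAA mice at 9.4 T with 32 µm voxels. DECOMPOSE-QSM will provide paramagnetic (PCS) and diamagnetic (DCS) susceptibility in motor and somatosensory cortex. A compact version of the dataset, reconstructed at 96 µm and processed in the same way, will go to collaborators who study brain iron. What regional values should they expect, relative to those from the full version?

We expect the compact version to give higher mean PCS, lower |DCS| and a smaller diamagnetic fraction. Downsampling followed by reprocessing has this effect in fixed AppSAA and 5xFAD cortex at 9.4 T. It is tempting to predict that both components will shrink, since larger voxels tend to underestimate net susceptibility magnitude. A collaborator who assumed this could take the higher PCS for additional iron, although the brains are identical.

We will measure the shift as follows.

1. We will crop each scan's complex k-space to the central half and central third along each axis, keeping the field of view fixed. This gives 64 and 96 µm voxels.
2. At each size, we will run phase unwrapping, background removal, inversion and decomposition afresh. Averaging the finished 32 µm maps would bypass these stages and would not represent the compact version.
3. We will use identical anatomical regions at all three sizes, with the same exclusions for prominent vessels and artifacts.
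4. For every region, we will calculate mean PCS, mean |DCS| and the fraction |DCS|/(|DCS|+PCS), and express each as a change from that brain's 32 µm value. Rising PCS with falling |DCS| will show the effect and give its size relative to our finest scan. Stable values would mean that it matters little over this range.
5. If the shift appears, we will repeat the procedure in plaque-free cortex. Larger voxels may dilute small diamagnetic plaques and undersample their fields, or the processing may respond to the coarser data even without plaques. A much smaller shift in plaque-free tissue would point to plaques, and a similar one to processing or other tissue structure.

We will issue a separate reference table for each voxel size. All group comparisons, including those made by collaborators, will use one voxel size and one pipeline.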